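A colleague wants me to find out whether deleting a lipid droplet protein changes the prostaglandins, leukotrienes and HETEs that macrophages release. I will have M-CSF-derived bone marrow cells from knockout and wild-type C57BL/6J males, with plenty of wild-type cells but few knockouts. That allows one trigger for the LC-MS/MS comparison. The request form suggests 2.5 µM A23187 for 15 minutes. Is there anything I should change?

I would change the trigger. Wild-type cells of this kind put out substantially more cyclooxygenase and lipoxygenase product over 3 hours in 1% sterile-filtered Staphylococcus aureus-conditioned medium than during that ionophore pulse. Perhaps the bacterial factors keep them active, though time alone or the ionophore dose could equally explain it. I don't want to spend scarce knockouts on an understated profile.

Experience with the two stimuli is mixed across labs, and the spare wild-type cells let me see where we fall. Using at least three males, I will cross the two stimuli with the two incubation times, adding matched controls and a viability readout.

For conditioned medium, I will put 15 µL from a single batch into 1.5 mL PBS with 1 mM calcium chloride. Uninoculated broth at 1% is the vehicle, and a cell-free well supplies the background.

A best ionophore yield that draws level or better after background subtraction, from viable cells, would make me use ionophore. Short of that, I am amending the form to conditioned medium for 3 hours.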